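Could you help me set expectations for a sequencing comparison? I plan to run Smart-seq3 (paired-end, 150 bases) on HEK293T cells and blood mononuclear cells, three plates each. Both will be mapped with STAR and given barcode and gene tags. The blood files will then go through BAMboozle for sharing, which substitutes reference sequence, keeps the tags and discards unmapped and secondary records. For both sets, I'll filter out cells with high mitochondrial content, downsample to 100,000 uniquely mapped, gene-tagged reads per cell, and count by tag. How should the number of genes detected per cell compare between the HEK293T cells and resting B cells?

If this comparison came out wrong despite clean quality metrics, I would look first at BAMboozle, since only the blood files pass through it and its effects would look like a cell-type difference. Replacing bases and shifting read ends could move a read across a gene boundary or change where it remaps. But you assign genes beforehand and count by the retained tags, so an altered read still counts towards the same gene. The discarded unmapped and secondary records would fail your unique-mapping filter in both sets anyway. To matter, the step would have to remove or invent thousands of detected genes per cell, whereas the expected change is essentially zero. Just make sure that the field you use to define unique mapping survives unchanged, which comparing one blood file before and after will confirm.

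The other question is whether equal read depth erases the difference between large and small cells. It equalises sequencing effort, but it cannot equalise the number of molecules captured. A HEK293T cell holds roughly ten times as much mRNA as a resting B cell, and expresses a broad set of growth and cell-cycle genes. At 100,000 reads, the B cell library will be largely resampling the same molecules, while the HEK293T library is still yielding new ones. Downsampling therefore narrows the gap without closing it. Dropping B cells that fall short of the read threshold may narrow it slightly more by favouring the better libraries.

You should expect clearly more genes per HEK293T cell, by about two- to threefold. As rough estimates, I would expect 6,000 to 9,000 genes in HEK293T cells and 2,000 to 4,000 in resting B cells, depending on library quality and whether intronic reads count. That gap will mainly reflect RNA content and library complexity, and your sharing step should leave it intact.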